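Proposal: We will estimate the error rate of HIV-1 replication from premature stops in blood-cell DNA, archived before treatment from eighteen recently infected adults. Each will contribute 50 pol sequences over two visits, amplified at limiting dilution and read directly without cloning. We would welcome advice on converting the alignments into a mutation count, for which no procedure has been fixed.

Review: Amplification errors would be the customary objection, but reading uncloned single-genome products largely removes them.

My concern is that identical observations can have different histories. One event may be copied many times, or a susceptible spot may be struck many times, and confusing the two distorts any rate.

Both can happen here. Stop-bearing genomes can propagate, probably helped by intact ones in the same cell, so counting every copy overstates mutation. But APOBEC3 editing is common in HIV-1 cellular DNA and produces matching stops independently, even among 50 sequences. Merging all matches could discard over half of the edited stops.

Please screen first for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If editing is evident, give its target sites their own rate, and collapse repeats there only where common descent is supported, for example by shared mutations outside hotspots. At the remaining sites independent recurrence is negligible, so combine both visits and count each identical stop once within a participant's founder lineage.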